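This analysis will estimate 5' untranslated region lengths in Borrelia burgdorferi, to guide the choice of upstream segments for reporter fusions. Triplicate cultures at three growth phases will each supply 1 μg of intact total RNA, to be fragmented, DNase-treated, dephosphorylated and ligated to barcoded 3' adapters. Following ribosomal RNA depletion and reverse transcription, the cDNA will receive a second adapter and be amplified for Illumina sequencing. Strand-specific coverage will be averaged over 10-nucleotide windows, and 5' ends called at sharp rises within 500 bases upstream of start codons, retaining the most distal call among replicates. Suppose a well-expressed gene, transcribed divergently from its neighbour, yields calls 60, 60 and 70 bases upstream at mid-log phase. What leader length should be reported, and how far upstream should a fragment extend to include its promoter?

Let's start with what reaches the sequencer. One microgram cut to roughly 200 nucleotides gives about 15 pmol of fragments, a few percent of them mRNA. That is hundreds of billions of messenger fragments against millions of reads, so a well-expressed gene should have ample coverage despite losses. The second adapter joins the cDNA, so a 5' triphosphate does not exclude the true start.

Could the rise be a processed end or a library artefact? We haven't enriched for primary transcripts, so it could. But random fragmentation scatters breaks while the original end stays fixed, and ligation bias mostly makes bumps within transcribed sequence. To mislead us badly, processing would have to remove a substantial leader so completely that no upstream step appeared in any replicate. That is the less likely reading for an abundant transcript, and the divergent neighbour removes the usual concern about cleavage within an operon.

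Our calls differ by just one window, so choosing the most distal adds only about 10 bases.

We report about 70 nucleotides by the stated rule, noting the 60–70 range and 10-nucleotide resolution. The −10 and −35 elements should lie roughly 70–110 bases before the start codon. A fragment extending about 150–200 bases upstream, retaining the leader, should comfortably include the promoter.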